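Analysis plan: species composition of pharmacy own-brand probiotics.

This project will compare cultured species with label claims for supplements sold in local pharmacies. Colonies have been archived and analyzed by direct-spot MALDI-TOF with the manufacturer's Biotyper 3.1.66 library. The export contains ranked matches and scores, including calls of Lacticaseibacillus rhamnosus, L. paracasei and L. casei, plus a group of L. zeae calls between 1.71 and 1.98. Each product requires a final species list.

Isolates called L. zeae at 1.700–1.999 will be tested first for L. rhamnosus, their most probable identity. Merging them with L. casei by relatedness would risk undercounting L. rhamnosus, which can miss its own entries despite having thirteen. L. casei calls will also be checked, as they can conceal L. rhamnosus. Calls of L. rhamnosus and L. paracasei will be accepted.

After reviewing rankings and respotting weak isolates with 70% formic acid, we will use L. rhamnosus primers that exclude L. zeae and L. casei. Those species and L. paracasei will serve as negative controls, and L. rhamnosus as the positive. Amplifiable negatives will proceed to L. casei and L. paracasei assays, followed if necessary by genome sequencing.

Because this testing order derives from a single laboratory, names will change only after a second, independent assay agrees. Confirmed identities will then be compared with labels.

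Before scoring any listed species absent, we will resolve that product's doubtful calls and run PCR on both its pooled colonies and its contents.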